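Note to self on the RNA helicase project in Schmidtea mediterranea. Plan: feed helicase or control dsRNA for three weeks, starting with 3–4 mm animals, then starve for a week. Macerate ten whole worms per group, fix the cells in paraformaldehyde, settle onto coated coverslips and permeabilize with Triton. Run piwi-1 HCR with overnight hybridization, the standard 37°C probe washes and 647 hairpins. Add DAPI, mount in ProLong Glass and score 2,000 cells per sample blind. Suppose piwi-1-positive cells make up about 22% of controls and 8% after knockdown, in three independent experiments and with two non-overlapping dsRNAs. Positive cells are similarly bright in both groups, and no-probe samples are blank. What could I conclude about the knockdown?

The supposed fall is from 22% to 8% of scored cells. With 2,000 cells per sample, counting error is about one percentage point, and three independent experiments make chance an unconvincing explanation. Two non-overlapping dsRNAs make an off-target effect unlikely, and blind scoring deals with observer bias.

Could detection create the difference? A much shorter hybridization or harsher wash would lose dim cells, whereas very long amplification could flatten brightness differences. These conditions are standard and shared, though, and the control fraction is plausible for neoblasts. General dimming should also shift the remaining positives downward, which is not seen. Blank no-probe samples argue against autofluorescence and stray hairpin signal.

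The denominator deserves a thought, because this is a proportion. For extra negative cells alone to explain it, their number would have to roughly triple, which is implausible without obvious growth. Whole worms remove regional sampling bias. Selective breakage of knockdown neoblasts during maceration is possible, but nothing here points to it.

Nutrition could matter if knockdown animals stopped eating. A day or two after feeding, the proliferative burst could exaggerate a difference, while months of starvation would change body composition. After one week the burst should have largely subsided, and starved planarians generally maintain their neoblasts, so I doubt this explains so large a drop.

The four-week endpoint limits interpretation more. An early sample might show no change, and a much later one might show complete loss or recovery. This single point cannot distinguish death, reduced division and premature differentiation, or show that the helicase acts within neoblasts. Cells that switched piwi-1 off entirely would also look like lost cells.

I would conclude that helicase knockdown reduces the proportion of piwi-1-positive cells by nearly two thirds, with no evident reduction of signal in those remaining, and read this as a requirement for maintaining a normal neoblast pool. Before stating neoblast loss outright, I would make one check with an independent marker, such as histone H2B in whole mounts. Given those results, I would be very confident of the reduced proportion and reasonably confident that it reflects real depletion.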